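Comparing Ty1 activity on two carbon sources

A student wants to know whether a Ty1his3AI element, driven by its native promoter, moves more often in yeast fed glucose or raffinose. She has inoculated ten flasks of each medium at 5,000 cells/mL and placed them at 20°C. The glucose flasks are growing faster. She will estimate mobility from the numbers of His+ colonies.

Plating everything on day four could mistake a difference in growth phase for an effect of sugar. Early stationary cultures can show apparent rates roughly sixfold below mid-exponential ones, though the size may vary with strain. Regrowing them is no remedy, because the His+ proportion is unstable and declines with further divisions.

Instead, follow each medium's growth curve and stop every flask in mid-exponential phase after equal doublings, here about eleven, at 10⁷ cells/mL. Spread cells on selective and rich plates without outgrowth, then divide His+ by viable counts, allowing for dilution.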